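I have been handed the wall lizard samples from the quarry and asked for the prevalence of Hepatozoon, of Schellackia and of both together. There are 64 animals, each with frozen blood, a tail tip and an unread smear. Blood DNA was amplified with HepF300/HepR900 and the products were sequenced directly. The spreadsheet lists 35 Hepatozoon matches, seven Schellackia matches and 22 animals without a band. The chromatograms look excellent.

The seven Schellackia animals need my attention first. These primers were made for Hepatozoon, but when an eimeriorinid such as Schellackia is also present, its product tends to take over. A lizard with both can therefore give a perfect Schellackia trace. With Hepatozoon this common, several of the seven could have it.

I will stay with the blood, since tail tips lose detections. Either salt or kit extraction will do if I need more DNA.

I will relabel the seven "Schellackia present, Hepatozoon undetermined," run them with the hemogregarine-specific HEMO primers, and read the smears. Gamonts would establish hemogregarine infection. An empty smear could just mean a light infection, so I will write "not detected" only after an independent molecular negative.

If funds allow, all 64 go through melt-curve qPCR, because light infections among the bandless animals may outnumber the masked ones. I will dilute DNA to 10 ng/µl, include plasmid standards from 5 to 500,000 copies, and put the cutoff where replicates start differing by more than one cycle. Mixed infections may add a peak a degree or two above the Hepatozoon peak. I will calibrate that with controls and confirm it by sequencing. Mixed samples get no intensity estimate, since both products fluoresce.

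Then I will cross-tabulate the methods for each parasite and accept any verified positive. Detected prevalence runs from P/N to (P+U)/N, for P positive and U unresolved among N animals. For Hepatozoon today, that is 35/64 to 42/64, or 55% to 66%.

My Schellackia and co-infection counts will remain minimums, because every method misses some eimeriorinids and the qPCR may favor Hepatozoon. The masking itself rests on few observations, so I will amplify known mixtures to see how strong it is here.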